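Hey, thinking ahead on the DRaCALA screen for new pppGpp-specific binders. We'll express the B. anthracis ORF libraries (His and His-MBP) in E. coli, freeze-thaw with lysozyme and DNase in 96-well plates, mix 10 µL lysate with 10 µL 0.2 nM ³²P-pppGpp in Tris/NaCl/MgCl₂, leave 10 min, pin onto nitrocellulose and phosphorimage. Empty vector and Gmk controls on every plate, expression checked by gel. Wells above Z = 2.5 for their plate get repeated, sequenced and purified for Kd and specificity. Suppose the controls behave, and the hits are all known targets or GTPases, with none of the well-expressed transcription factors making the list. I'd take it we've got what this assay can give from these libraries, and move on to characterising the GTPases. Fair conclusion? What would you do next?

Your plan assumes that you can find all the binders first and sort out specificity afterwards. That seems safe because leaving out competitor looks like the most permissive condition, so every selective binder should already be on the list. But does that hold when a hit is defined relative to the rest of its plate?

pppGpp resembles GTP, and these lysates contain many host GTP-binding proteins that can capture it. They raise the background, while overexpressed GTPases enlarge the standard deviation. A selective transcription factor could therefore be well expressed, bind the probe and still score below 2.5. Testing specificity only on hits would never recover it. Excess unlabelled GTP should suppress the shared sites and leave selective binding largely intact, giving such a protein a chance to stand out.

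So the conclusion is premature, although new hits are not guaranteed. I would run both complete libraries again with about 100 µM GTP in the binding mix and score that pass separately. Purify anything above Z = 2.5 in either condition, because GTP will also hide real targets that bind both nucleotides.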